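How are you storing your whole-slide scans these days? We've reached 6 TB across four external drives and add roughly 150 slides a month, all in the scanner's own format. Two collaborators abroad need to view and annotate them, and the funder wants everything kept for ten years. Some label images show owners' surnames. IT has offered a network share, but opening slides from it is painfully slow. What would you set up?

I'd put the slides on institutional storage behind a tile server such as OMERO, so collaborators can annotate in a browser. It sends only the area being viewed, which is much faster than a share.

- Budget for about 25 to 45 TB over ten years, assuming 1 to 2 GB per slide, plus backups.
- Keep the native files as masters, with two checksummed copies, one off site in cold storage. Copy those external drives first.
- Share only copies with label and macro images removed, and check filenames and metadata for surnames too.
- Export annotations as GeoJSON, and keep an index linking slides to cases.

If IT can't host a server, a hosted service such as PathPresenter is easier, though you should check recurring and export fees.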